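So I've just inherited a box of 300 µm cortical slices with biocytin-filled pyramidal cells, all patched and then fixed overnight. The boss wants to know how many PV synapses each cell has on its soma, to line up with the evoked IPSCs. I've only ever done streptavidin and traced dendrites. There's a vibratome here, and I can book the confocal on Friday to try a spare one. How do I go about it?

I'd resection and count synaptotagmin-2 (Syt2) boutons with GABA-A receptor alpha1 between them and the filled soma. Score gephyrin, the usual marker, separately, since requiring it can miss real somatic synapses, especially small ones. This may not hold everywhere, so check on your spare how many alpha1-positive contacts lack it.

Syt2 marks cortical PV terminals more cleanly than PV itself, and antibodies penetrate 300 µm slices poorly. Start your spare by Tuesday:

- Incubate in fluorescent streptavidin (1:500, 0.3% Triton) overnight. Image any dendrites you need before cutting.
- Embed flat in 4% agarose and cut at 50 µm, keeping every section in order.
- Block the soma's section for an hour in 10% serum with 0.3% Triton.
- Incubate in primaries for about 36 to 48 hours at 4°C, starting around 1:500. Use rabbit anti-alpha1. The common Syt2 and gephyrin antibodies are both mouse monoclonals, so choose different hosts or isotype-specific secondaries.
- Wash, add secondaries and streptavidin for three hours, wash again and mount.
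- Image the whole soma at 63x oil, with roughly 80 nm pixels and 0.2 to 0.3 µm steps. Count in 3D, blind to IPSC size. Shift the alpha1 channel to estimate chance pairing.

Overnight fixation can mask receptors and gephyrin, so try citrate retrieval (pH 6, 80°C, 20 minutes) on a neighbouring section. If alpha1 still fails, count Syt2 contacts alone and call them putative synapses, since some may belong to neighbouring cells. If the somata are very superficial, try staining without resectioning.

On Friday, check that labelling stays even through the soma's depth. Flag cut or pipette-damaged somata, and remember that evoked IPSCs include dendritic inputs too.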